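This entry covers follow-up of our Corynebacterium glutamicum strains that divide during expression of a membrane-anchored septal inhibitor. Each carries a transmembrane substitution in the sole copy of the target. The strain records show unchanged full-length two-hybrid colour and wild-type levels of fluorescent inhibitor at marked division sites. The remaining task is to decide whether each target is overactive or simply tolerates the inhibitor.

1. Accept retained recruitment. Unchanged two-hybrid colour can conceal an inhibitor's failure to reach the septum, but these records already place it there, so retesting with a targeting segment is unnecessary.
2. Grow mutants and parent without inhibitor under matched conditions, because growth conditions affect size.
3. Compare cell lengths across independent cultures, because hyperactive division mutants are typically short.
4. Pursue activation for short strains and tolerance for those of normal length. Resistance alone cannot distinguish the two.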